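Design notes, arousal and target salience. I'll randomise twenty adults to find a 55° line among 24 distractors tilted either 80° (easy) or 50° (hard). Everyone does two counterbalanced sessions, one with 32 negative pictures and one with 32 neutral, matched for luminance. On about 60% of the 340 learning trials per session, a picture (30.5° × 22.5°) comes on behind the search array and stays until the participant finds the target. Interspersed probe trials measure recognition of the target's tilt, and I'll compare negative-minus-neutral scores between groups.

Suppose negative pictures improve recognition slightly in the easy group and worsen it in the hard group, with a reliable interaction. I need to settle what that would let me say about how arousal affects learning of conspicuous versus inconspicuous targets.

I could say that negative pictures affect recognition differently in the two tasks, but I couldn't attribute that to target salience, because the groups also receive different amounts of picture exposure.

Would they really take in the pictures differently enough to matter? With a brief, fixed presentation, probably not, but mine stay on until the target is found. A 25° difference from the distractors should pop out in roughly a second or less, whereas a 5° difference may take several seconds. Over about 200 picture trials per session, the hard group could get several times as much exposure to large negative images.

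Brief exposure might produce mild, helpful arousal, while prolonged exposure produces stronger arousal or distraction that impairs learning. That would give the same crossover with no role for salience. Subtracting neutral scores doesn't remove it, since duration can change the size of the negative-minus-neutral effect itself.

I'll show each picture for a fixed time before the array, match the spacing of pictures across groups, and check arousal with ratings or skin conductance.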